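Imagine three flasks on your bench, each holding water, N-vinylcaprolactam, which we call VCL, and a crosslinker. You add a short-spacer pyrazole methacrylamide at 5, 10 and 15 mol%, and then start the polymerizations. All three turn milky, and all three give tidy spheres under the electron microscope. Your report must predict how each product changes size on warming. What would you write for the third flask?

You should predict little or no change. It is tempting to say that the faster methacrylamide builds a core and VCL wraps around it. But VCL may never join. Expect roughly double the intended comonomer content at the lower feeds, and nearly pure comonomer in flask three. Those particles can still be beautifully uniform. The suspected cause, which remains unproven, is the hydrophobicity of chains with pyrazoles close to their backbone.

How would you check? Dialyze, dry and weigh a sample, then take its proton NMR in deuterated chloroform with an internal standard. The ratio of pyrazole to standard integrals, each per proton, times the moles of standard gives comonomer moles. Subtract that comonomer's mass from the sample mass and divide by 139.2 to estimate VCL moles. Then compare particle sizes at 20 and 50 °C. Missing VCL and constant size indicate exclusion.

To reduce the enrichment, add the comonomer about three minutes after initiation. Better still, choose a long-spacer pyrazole methacrylate, whose incorporation follows the feed across this range.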